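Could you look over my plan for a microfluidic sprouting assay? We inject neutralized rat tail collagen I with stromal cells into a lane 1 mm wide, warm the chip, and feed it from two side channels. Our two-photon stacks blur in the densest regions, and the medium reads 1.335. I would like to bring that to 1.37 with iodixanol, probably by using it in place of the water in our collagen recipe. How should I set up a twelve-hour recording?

Keep the water in your recipe, and deliver the iodixanol through the side channels after the collagen has set. Iodixanol inhibits the fibril assembly that solidifies your lane. About 3% can be enough to stop gelling, and you need roughly seven times that, so your premix would probably flush out when you added medium. The collagen can gel again once iodixanol is removed, but by then it would have left the lane.

1. Run a cell-free pilot. The inhibition is known from limited work on bovine collagen, and neither rat tail collagen nor the soaking of formed fibrils has been checked. Prepare one untreated gel, one soaked after setting and one premixed. Use tubes you can tilt, or a rheometer, because a matched gel can look clear while still solid. If only the premix runs, iodixanol is the likely reason.

2. For the chips, neutralize on ice at 1x salt, add cells suspended in iodixanol-free medium, and inject.

3. Hold the chips in a humid chamber at 37°C for 30–60 minutes. Leftover mix warmed alongside should turn turbid and stay put when tipped.

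4. Prepare isotonic imaging medium using index ≈ 1.335 + 0.0016 × percent iodixanol. Start at 22% w/v and verify it on your refractometer.

5. When you are ready to image, fill both side channels and refresh them two or three times. Equilibration takes about distance squared over diffusivity, so an hour is a reasonable first allowance. Adjust the concentration for sharpness at depth.

6. Supply that medium throughout the recording, since plain medium would undo the match.

7. Confirm that the lane stays intact for twelve hours, and compare viability and sprouting with an untreated chip.

If you ever need iodixanol present at loading, switch to covalent curing. Use 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP, all w/v, and test 405 nm doses around 500 mJ/cm². Warming will not cure it. Measure its stiffness after equilibration, and do not assume your sprouts will be growing through fibrils.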